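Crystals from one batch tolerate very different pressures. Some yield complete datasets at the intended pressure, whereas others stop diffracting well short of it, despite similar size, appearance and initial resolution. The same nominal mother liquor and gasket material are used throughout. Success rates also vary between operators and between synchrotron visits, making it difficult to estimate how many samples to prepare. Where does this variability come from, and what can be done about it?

Most of it probably comes from loading, since a dependence on operator and visit points to handling more than to the crystals.

My first suspect is the liquid actually sealed in the cell. Such tiny volumes evaporate in seconds, so the same mother liquor can end up at quite different concentrations, changing crystal hydration and pressure tolerance. Use single-use aliquots of one batch, load under humid air, flood the hole, and fix the soak and closing times.

Next comes chamber geometry, because gaskets of the same metal can thin differently and pinch the crystal. Measure every indent, match thicknesses to about 10 microns, center the holes and keep crystals below about half the starting depth. Pressure history also matters, as hand tightening produces jumps and overshoots. Agree on a ramp, such as 50 MPa steps with five-minute waits, ideally using a membrane drive. Check whether the survivors sat overnight partway up, since a long pause below a conformational transition may help a lattice cross it in good order. If so, test a deliberate overnight hold at roughly two thirds of the usual failure pressure. Read the ruby before and after collection against a reference at the same temperature, since one degree mimics about 20 MPa. Match X-ray dose between visits too, as equal exposure times are no guarantee.

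The quickest diagnosis is to inspect failures before opening the cell. Flattening or radiating cracks indicate crushing, while precipitate or an unusual starting unit cell suggests altered medium. Smearing just after a jump implicates the ramp, and better diffraction from an unexposed region means radiation damage. Then have two operators load three or four crystals each from one written protocol, recording closing time, gasket thickness, initial cell, pauses and failure pressure. If the scatter persists with matched loadings, the crystals may really differ, and light glutaraldehyde cross-linking is worth trying.

Until then, let your most successful loader handle the important samples and budget from your worse visits. At 50% success, five crystals give a 97% chance of at least one dataset, whereas at 30% you need nine for similar odds.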